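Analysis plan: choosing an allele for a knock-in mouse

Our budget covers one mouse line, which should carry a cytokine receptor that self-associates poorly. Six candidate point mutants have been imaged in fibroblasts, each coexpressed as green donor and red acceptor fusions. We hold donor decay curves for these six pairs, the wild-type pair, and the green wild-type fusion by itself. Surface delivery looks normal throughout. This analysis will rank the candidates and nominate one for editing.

The natural first move is to score everything against the green wild-type fusion and nominate the least quenched mutant. That could buy a mouse whose receptor associates normally, because a remote mutation can lengthen the donor's starting lifetime enough to cancel the entire FRET signal. Nobody knows how often this happens, and normal surface delivery does not exclude it.

Ranking will therefore wait until each receptor has been reimaged with and without acceptor in one session. Using amplitude-weighted lifetimes, we will calculate E = 1 − τ(candidate with acceptor)/τ(same candidate without acceptor), then compare candidates at similar measured expression.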